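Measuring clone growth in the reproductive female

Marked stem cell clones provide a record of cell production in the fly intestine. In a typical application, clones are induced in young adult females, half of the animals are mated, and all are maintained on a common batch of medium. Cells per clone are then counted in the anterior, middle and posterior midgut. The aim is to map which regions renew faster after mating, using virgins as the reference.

Confirm that the virgins' medium stays free of slime before comparing clone sizes. A common batch gives equal conditions only at the start. Mated females produce larvae that churn the food, which is thought to restrain microbes, whereas virgin vials may acquire a glistening film. Microbial stress then enlarges the reference clones, and a responsive region can appear unchanged or even suppressed by mating.

Begin with a pilot of virgins housed as intended, and examine the surface each day. Where film forms on medium containing 1.5 g/L Nipagin, prepare medium with about 3 g/L and supply it to both groups, so that solvent exposure also matches. Renew vials every 24 to 48 hours. Note their condition at each change, discard affected vials by a predetermined rule, and state how many each group lost. For each region, divide mean mated clone size by mean virgin clone size, treating the vial as the replicate.

Support for the doubled concentration is practical rather than systematic. Accept it only if film is absent and viability and oviposition are normal. Germ-free cultures do not need this precaution.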